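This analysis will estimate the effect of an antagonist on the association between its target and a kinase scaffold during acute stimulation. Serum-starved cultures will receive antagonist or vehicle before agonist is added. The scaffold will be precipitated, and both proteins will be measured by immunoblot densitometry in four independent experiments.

Each band reflects resting association plus whatever stimulation changed, and that history can survive immunoprecipitation. An antagonist that prevents dissociation can therefore leave more complex than vehicle, as CGS9343B does for calmodulin and overexpressed KSR1 after EGF.

We will first establish the agonist's effect with a drug-free time course, then include unstimulated cultures in both arms. Target-to-scaffold ratios will be scaled to unstimulated vehicle. The primary comparison will be the stimulated-minus-unstimulated change between arms. Similar baselines, with changes near −1 for vehicle and 0 for antagonist, will indicate blocked dissociation.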